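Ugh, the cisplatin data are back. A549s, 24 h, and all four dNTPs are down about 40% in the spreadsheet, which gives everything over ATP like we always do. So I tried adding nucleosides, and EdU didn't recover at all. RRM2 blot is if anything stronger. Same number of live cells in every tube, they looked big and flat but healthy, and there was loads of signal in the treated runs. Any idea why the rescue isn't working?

There's probably no shortage to rescue. I suspect ATP per cell went up: big, flat, arrested cells often contain more of it, and you loaded equal cell numbers and got loads of signal. A 1.7-fold rise in ATP with unchanged dNTPs would make all four ratios fall by 40%.

EdU would stay low because cisplatin adducts block forks and trigger checkpoint arrest, which nucleosides can't reverse. Some unused dNTPs may even have accumulated. Stronger RRM2 fits a damage response or accumulation in S/G2.

These pool changes vary with the drug and cell line, so check yours. Open the existing runs and compare ATP and each dNTP per live cell, corrected to an internal standard if you have one.

- If ATP is up and dNTPs are flat or higher, the denominator explains it. Report amounts per cell and per protein or cell volume, since bigger cells can dilute an unchanged pool. Dividing by summed NTPs can mislead too, as they may all rise.
- If the peaks are broad or distorted, the heavier extracts may be overloading the run. Reinject at twofold and fivefold dilutions.
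- If dNTPs really are down, check that your supplement raises them. It needs to contain deoxynucleosides, as ribonucleosides don't bypass RNR, and excess thymidine itself blocks replication and competes with EdU.

Next time, wash out the nucleosides just before the EdU pulse and add a DNA stain to see where cells have arrested. If EdU stays low with adequate pools, you can drop the rescue.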